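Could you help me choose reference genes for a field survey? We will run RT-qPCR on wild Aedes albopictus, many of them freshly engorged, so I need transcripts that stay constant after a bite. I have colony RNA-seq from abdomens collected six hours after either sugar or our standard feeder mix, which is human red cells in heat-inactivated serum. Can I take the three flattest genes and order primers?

Add a matched unheated meal first. Wild females drink unheated blood, and genes that look flat with heated serum may respond to it. Split each donor's fresh serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same washed cells. Feed both alongside sugar, sampling at least four pools of five abdomens per group at six hours and later. Choose genes whose unheated-versus-sugar confidence intervals sit tightly around no change. Evidence on heating is limited, so compare the two meals to check your own candidates.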